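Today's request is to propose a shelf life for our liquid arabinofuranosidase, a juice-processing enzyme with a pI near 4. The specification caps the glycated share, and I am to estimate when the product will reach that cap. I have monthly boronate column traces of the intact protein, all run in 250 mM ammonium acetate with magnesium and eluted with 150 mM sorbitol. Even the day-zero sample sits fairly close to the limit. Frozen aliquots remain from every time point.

I should rerun the aliquots in 100 mM ammonium acetate, pH 8.6, with no magnesium, before fitting any trend. The old buffer can hold unglycated acidic protein on the column, so our narrow margin at day zero may be artificial and the projected expiry too early. I cannot assume that this bias is a constant to subtract.

After size-exclusion cleanup, I will use the day-zero and oldest samples to tune the salt, reducing day-zero retention as far as repeatability permits. Support for 100 mM is limited to one enzyme, and ours may differ.

The weak eluent could bias the curve the other way by leaving protein behind. I will switch to 400 mM sorbitol and verify that the eluted area has plateaued.

Each month's value will be bound / (bound + flow-through), using blank-corrected areas at 280 nm. Mass spectra of both fractions must show that little glycated enzyme escapes and whether unglycated storage products, such as a −18 Da form, are being counted. Then I can plot the series, including day zero, and estimate the crossing date.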